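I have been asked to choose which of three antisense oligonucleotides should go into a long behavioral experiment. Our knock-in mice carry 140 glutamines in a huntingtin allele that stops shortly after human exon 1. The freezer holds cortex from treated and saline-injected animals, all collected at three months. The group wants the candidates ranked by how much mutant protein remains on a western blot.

My ranking means nothing unless I can see the protein in saline-injected mice. I would instinctively use 1C2 for so many glutamines, but it can miss this short species at endogenous levels, and I could mistake an empty lane for knockdown. I'll use mEM48, starting at 1:50, once I have confirmed that our allele retains its epitope after the proline-rich region.

I'll sonicate in RIPA with protease inhibitors and load whole lysate on 4-12% Tris-glycine. I need nitrocellulose, since PVDF can lose the fragment. I'll transfer the stacking region too, because mEM48 also reveals aggregates, and a weaker soluble band could reflect aggregation.

I expect roughly 50 kDa, as I would even with a considerably longer truncated allele. Borrowing Tris-acetate gels could move that toward 100 kDa. Exon 1 transgenic lysate with a matching repeat will locate the band, and wild type must lack it, since mouse IgG heavy chain also runs at 50 kDa.

Experience is mixed across laboratories, so I'll try both antibodies and both membranes on control cortex before ranking anything.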